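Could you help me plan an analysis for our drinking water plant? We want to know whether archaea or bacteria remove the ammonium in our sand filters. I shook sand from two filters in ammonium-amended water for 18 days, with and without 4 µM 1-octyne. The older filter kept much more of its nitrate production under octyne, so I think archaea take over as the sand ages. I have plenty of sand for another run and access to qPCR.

First establish whether octyne stops the bacteria in each sand. Ignoring growth and assuming archaea are unaffected, the octyne-to-control ratio is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity remaining. Your older filter could simply have a higher f. The evidence for such escape comes from gene counts and modeling in sediment, so test your own material.

1. Prepare uninhibited, octyne, acetylene and no-ammonium flasks for each filter, ideally with several octyne doses.

2. Measure bacterial and archaeal amoA at the start and end of every treatment. This matters most. Assuming the bacteria grow only by oxidizing ammonia, their increase alongside nitrate under octyne reveals incomplete inhibition.

3. Compare archaeal growth among flasks. If it is similar under acetylene, it probably does not reflect nitrification.

4. Calculate rates from nitrate, since nitrogen released from the sand can mask ammonium consumption.

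5. If bacteria escaped, fit all treatments together, one filter at a time. Give each group a rate r = f × vmax × B × C/(K + C) and growth dB/dt = Y × r − k × B. Here vmax is the maximum rate per cell, B cell density, C ammonium, K half-saturation, Y yield and k decay. Assume three amoA copies per bacterium and one per archaeon. Fix f at one without inhibitor and zero with acetylene, and estimate the bacterial value under octyne. The summed rates give nitrate production. Add ammonium release, assimilation or independent archaeal growth if needed.

6. Use Bayesian fitting with literature priors, log-transformed nitrate and gene counts, and extra weight on scarce measurements. Integrate the uninhibited rates to obtain shares. Distrust poor fits, and flag parameters that just return their priors.

Assay comammox separately, because standard primers miss them. Simple subtraction is reasonable for any filter where inhibition proves complete.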